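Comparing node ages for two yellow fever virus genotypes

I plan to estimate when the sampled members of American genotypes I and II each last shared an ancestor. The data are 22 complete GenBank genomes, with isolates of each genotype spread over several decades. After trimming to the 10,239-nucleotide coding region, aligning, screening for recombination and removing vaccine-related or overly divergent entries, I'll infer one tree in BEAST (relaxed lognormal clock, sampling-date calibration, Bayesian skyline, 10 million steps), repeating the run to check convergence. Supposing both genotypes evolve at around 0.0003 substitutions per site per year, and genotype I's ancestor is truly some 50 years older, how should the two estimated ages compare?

The comparison depends on whether enough change accumulates between sampling dates to calibrate the clock. At 0.0003 substitutions per site per year across 10,239 sites, each lineage gains about three substitutions annually. Isolates collected 30 years apart should therefore differ in distance from their ancestor by roughly 90 substitutions, against counting noise of roughly 10 to 20. Although 22 genomes is a modest sample, the signal would fail only if the dates were clustered within a few years or rate variation were extreme. Decades of sampling within both genotypes make that unlikely, and also keep sampling date from being confounded with genotype.

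Uncertainty in the rate matters more for precision, because the ancestors may lie well before the oldest isolates. However, a 50-year gap corresponds to about 150 additional substitutions along a lineage, and both nodes are dated on one tree with a shared mean rate. A 20% error in that rate would move both dates in the same direction and turn the gap into roughly 40 to 60 years. Reversing the order would require a large, sustained rate difference between the genotypes, which the stated assumptions exclude.

Genotype I's ancestor should therefore be estimated as the older, by about 50 years, with uncertainty of perhaps a few decades as a rough guide. The two 95% credible intervals may overlap without undermining that ordering, since their errors are correlated. The clearest summary is the age difference calculated in each posterior tree, together with the proportion of trees in which genotype I is older.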